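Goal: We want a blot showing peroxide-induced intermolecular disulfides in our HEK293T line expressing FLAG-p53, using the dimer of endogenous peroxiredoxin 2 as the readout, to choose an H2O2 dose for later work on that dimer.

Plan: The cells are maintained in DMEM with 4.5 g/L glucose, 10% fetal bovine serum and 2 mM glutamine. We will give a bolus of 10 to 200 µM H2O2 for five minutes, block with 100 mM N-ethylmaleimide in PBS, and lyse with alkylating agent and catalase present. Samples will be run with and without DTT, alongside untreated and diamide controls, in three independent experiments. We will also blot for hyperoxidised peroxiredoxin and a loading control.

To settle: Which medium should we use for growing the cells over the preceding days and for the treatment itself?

Our recipe does not say whether the DMEM contains pyruvate, and many high-glucose versions include it at 1 mM. Pyruvate destroys H2O2 directly and would be in at least fivefold excess over our largest bolus. We would expect it to remove a substantial share within five minutes, and more if the diluted peroxide stood before use. Serum adds further scavenging that varies between lots.

That loss would do more than weaken the bands. Peroxiredoxin 2 reacts so readily that its dimer may approach a plateau near the bottom of our range. At higher exposures, the catalytic cysteine can be hyperoxidised before it forms the disulfide, and the protein returns to the monomer position. Scavenging could therefore reduce the dimer at a low dose yet preserve it at a high one, shifting the apparent optimum. Our hyperoxidation blot should distinguish the two kinds of monomer, but it cannot make a dose transferable between media.

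Oxidation during lysis is a smaller worry, since we block with N-ethylmaleimide and include catalase, and the untreated lanes will expose any remaining problem. DTT will confirm that the dimer is disulfide-linked. FLAG-p53 gives us no evident reason to change medium, as our readout is the endogenous peroxiredoxin.

The preceding days are a separate matter. Extracellular pyruvate washes away, whereas withdrawing it or serum for days could alter growth and antioxidant capacity. Cells also release pyruvate, so even a pyruvate-free culture would need fresh medium for treatment. We do want glucose during the bolus, because it supplies the NADPH that recycles the dimer, and plain PBS could exaggerate its accumulation.

We will therefore grow the cells in our usual complete DMEM, rinse gently, and treat in fresh, warm, equilibrated high-glucose DMEM without pyruvate or serum, adding the peroxide at the last moment. Controls will get the same change. We will keep cell number and treatment volume fixed, here and later, because the cells themselves consume the bolus. We are fairly confident this will give a reproducible curve, from which we will take the lowest dose giving strong dimer with little hyperoxidation.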